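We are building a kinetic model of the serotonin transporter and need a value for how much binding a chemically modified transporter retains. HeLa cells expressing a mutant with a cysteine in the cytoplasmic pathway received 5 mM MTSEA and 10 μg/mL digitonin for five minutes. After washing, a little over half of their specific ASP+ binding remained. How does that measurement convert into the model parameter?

If a fraction f of transporters is modified and each loses a fraction E of its binding, the remaining signal is (1 − f) + f(1 − E), or 1 − fE. This equals your parameter, 1 − E, only when f = 1. Insufficient permeabilization can keep f low even with millimolar MTSEA.

Therefore, repeat MTSEA curves at increasing digitonin doses, normalizing each to detergent alone. Choose the lowest dose that maximizes inhibition while specific membrane binding survives. Enter the remaining fraction in your model only once neither extra detergent nor extra reagent lowers it.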